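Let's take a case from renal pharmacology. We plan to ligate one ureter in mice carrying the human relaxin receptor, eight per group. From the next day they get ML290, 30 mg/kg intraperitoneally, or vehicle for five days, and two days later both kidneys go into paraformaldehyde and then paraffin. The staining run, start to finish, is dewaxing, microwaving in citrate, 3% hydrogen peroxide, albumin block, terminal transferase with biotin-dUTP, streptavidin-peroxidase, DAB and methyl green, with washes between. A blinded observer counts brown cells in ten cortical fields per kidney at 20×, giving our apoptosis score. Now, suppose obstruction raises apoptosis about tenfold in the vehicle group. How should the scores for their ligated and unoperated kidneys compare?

I'll start with how many true positives there should be. A 20× cortical field holds very roughly a thousand cells, and healthy kidney might have one apoptotic cell or fewer among them. A tenfold rise gives about ten against one, so even a small percentage of falsely brown cells would overwhelm the comparison.

What else could turn DAB brown? Endogenous peroxidase could, but heating and 3% peroxide should deal with it. Streptavidin, however, binds any accessible biotin, and proximal tubules are packed with mitochondrial carboxylases that carry it covalently. At roughly a microgram per gram of kidney, I get millions of biotins per cell, comparable to the label I might put into an apoptotic nucleus. Fixation and embedding mask much of it, but microwaving in citrate exposes it again. Albumin does not block it, and this run has no avidin and biotin blocking step.

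Proximal tubules make up most of the cortex, so hundreds of cells per field could stain. If only fifty were counted on each side, ten against one would become sixty against fifty-one. The background is also unlikely to be equal, because a week of obstruction causes tubular atrophy and mitochondrial loss, leaving the unoperated kidney with more biotin-rich cells. This staining is cytoplasmic, so strict nuclear scoring would help, but the score counts brown cells, and heavy DAB can obscure nuclei.

I therefore expect both kidneys to score high, with the tenfold difference largely erased and possibly reversed. I would add an avidin block followed by free biotin after microwaving and before the transferase reaction, or switch to a biotin-free TUNEL label, and count only stained nuclei. Sections from both kidneys processed without transferase should be blank before the score is used to judge obstruction or ML290.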